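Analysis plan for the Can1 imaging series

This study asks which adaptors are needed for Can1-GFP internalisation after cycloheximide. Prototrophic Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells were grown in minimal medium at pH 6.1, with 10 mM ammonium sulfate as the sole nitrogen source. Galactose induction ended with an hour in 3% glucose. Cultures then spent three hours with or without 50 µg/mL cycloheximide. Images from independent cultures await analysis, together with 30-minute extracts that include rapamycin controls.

We will compare each mutant's response to treatment directly with the wild-type response. For every cell, concentric ellipses will define the membrane band and the interior, and the score will be mean band intensity divided by mean interior intensity. Scores will be averaged per culture and divided by the matched untreated average. Values below one indicate internalisation, and a deletion that holds the value near one while the wild type falls identifies a requirement.

Such comparisons can mislead when cycloheximide is given to proline-grown cells, where Can1 is internalised without Art1 or Bul1/2, or when Can1 substrates in the medium engage Art1. These cultures had ammonium alone, so neither concern applies and the standard analysis will proceed on the existing images.

Extracts will be blotted for Can1 ubiquitin conjugates, which should depend on the same adaptors, and for a rapamycin-sensitive Npr1 shift to verify TORC1 stimulation. Conclusions will be stated for this medium. We will not ascribe vacuolar accumulation solely to TORC1, because cycloheximide may also reduce recycling.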